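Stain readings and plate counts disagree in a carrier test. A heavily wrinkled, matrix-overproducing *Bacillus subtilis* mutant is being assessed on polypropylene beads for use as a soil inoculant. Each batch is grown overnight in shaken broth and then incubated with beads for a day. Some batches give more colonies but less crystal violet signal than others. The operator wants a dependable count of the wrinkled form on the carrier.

Count each colony form separately, both in the culture added to the beads and in the suspension recovered from them. A single total assumes that the strain stayed uniform. However, variants relieved of costly matrix production can multiply within an overnight culture and a one-day assay, and they may attach alongside the overproducers.

1. Found at least three cultures on separate, strongly wrinkled colonies. Omit intermediate broth transfers, which give variants more time.
2. Disperse each culture so that sampling includes aggregated cells. Begin with sonication for 10 seconds at 30% amplitude, and tune it by microscopy and viability.
3. Plate this inoculum, with the parent strain as a same-age reference. The parent may wrinkle somewhat, so confirm that you can distinguish the forms. Otherwise, colony scoring will not work.
4. Make a 1:100 dilution into tubes holding two beads. Shake for 24 hours at 28°C, or at your strain's established assay temperature.
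5. Vortex one bead in a measured volume, plate dilutions, and tally wrinkled and smoother colonies. Convert each tally to colony-forming units per bead by multiplying by the dilution factor and recovery volume, then dividing by plated volume.
6. Stain the second bead for 15 minutes in 0.1% crystal violet. Wash three times, extract with 95% ethanol, and measure at 590 nm. Biomass can fall while counts rise, and both include all forms present.
7. List total count, wrinkled count and the smoother proportion for each replicate. A high starting proportion points to the preculture, while an increase points to the bead stage.
8. Rule out residual clumps, which exaggerate the smoother proportion, and restreak smoother colonies. Sequence them if necessary: retention of the original mutation supports suppression over reversion or parental contamination.

A smooth share near one third is plausible in *Pseudomonas fluorescens wspF* mutants, but that guide is weak and may not apply to *Bacillus*. Use your measured share, and do not present the wrinkled count as pure-culture performance.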